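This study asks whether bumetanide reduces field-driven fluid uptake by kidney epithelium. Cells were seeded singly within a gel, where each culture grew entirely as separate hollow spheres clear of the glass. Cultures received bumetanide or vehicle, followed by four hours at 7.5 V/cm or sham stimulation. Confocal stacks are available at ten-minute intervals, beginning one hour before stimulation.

Lumen volume can misrepresent transport in domes attached to a monolayer, because the field drives the sheet to migrate and probably disrupts their rims. Such domes need their migration stalled first. These spheres are isolated in gel, with no surrounding sheet or attached rim, so we will analyze volume directly. We will divide each lumen's volume by its baseline, report ruptures separately, and average within cultures. We will then compare the field-minus-sham difference between bumetanide and vehicle. A smaller gain with bumetanide will be read as reduced net fluid uptake.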